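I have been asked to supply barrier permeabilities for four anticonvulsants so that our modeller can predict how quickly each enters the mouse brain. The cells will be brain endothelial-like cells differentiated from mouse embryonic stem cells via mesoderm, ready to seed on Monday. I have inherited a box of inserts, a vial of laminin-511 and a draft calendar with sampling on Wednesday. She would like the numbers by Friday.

Her predictions depend on my numbers describing a sealed monolayer, and on Wednesday I won't have one. Two days suits many human iPSC models, but these cells need about a week. Early leakage would inflate the slow compounds most, and her model would predict similar entry for drugs that really differ. I'll book transport for day 7 or 8 and promise results after the analysis.

The laminin-511 can stay in the freezer, since I'd expect to lose half the resistance or more. I'll coat 12-well PET inserts, with 1 µm pores, using 80 µg/mL collagen IV and 20 µg/mL fibronectin.

Monday is day 0. I'll strain the cells and seed 1 × 10⁶/cm² in mouse brain endothelial medium containing 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. Underneath goes a 1:1 mix of endothelial and astrocyte-conditioned media with bFGF, retinoic acid and 1.4 µM hydrocortisone, plus 10 µM Y-27632 just for seeding.

Every day, including the weekend, I need to replace the medium, keep retinoic acid in, and log (resistance − blank) × area. A reading around 150 Ω·cm² on Thursday is no reason to discard anything. I'm waiting for a plateau near 350–400, somewhere within days 5–10, and will accept inserts at 300 or above.

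That threshold was meant for antibodies, so I'll check it with a small non-transported control. I also want sodium fluorescein Pe near 2 × 10⁻⁵ cm/min.

For each drug, I'll divide the receiver accumulation rate by area and donor concentration to get Papp. Cell-free inserts give Pblank, and she gets Pe from 1/Pe = 1/Papp − 1/Pblank.

These expectations come from a single line in one lab. If ours is untested, a resistance time course comes first, with laminin-211 alongside. I'll also tell her that the cells are partly epithelial, so the ranking needs checking in animals.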